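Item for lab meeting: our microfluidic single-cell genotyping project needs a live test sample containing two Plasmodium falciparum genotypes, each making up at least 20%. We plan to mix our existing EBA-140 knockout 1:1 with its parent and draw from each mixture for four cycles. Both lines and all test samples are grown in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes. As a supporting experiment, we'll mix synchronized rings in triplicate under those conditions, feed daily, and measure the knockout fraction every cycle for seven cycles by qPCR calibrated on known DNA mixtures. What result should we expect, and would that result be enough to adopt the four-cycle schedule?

I need the knockout to stay between 20% and 80% for four cycles. Starting at 1:1, that allows a fourfold change in the ratio, so one line would have to multiply about 29% less than the other in every cycle to reach the limit. A 10% disadvantage would still leave it at about 40%.

EBA-140 binds glycophorin C, but it is one of several partly redundant invasion ligands, and this knockout already grows in these cells and this medium. I therefore expect a fraction near half, perhaps with modest drift. The strongest case against that is a parent that relies unusually heavily on glycophorin C, or a knockout clone that acquired an unrelated growth difference during selection. Either could go unnoticed in separately maintained flasks and emerge in competition. But the supporting experiment is that very competition, in the same medium and erythrocyte type as the test samples, and it runs three cycles longer than needed. A difference large enough to matter would be obvious in triplicate, whatever its cause or direction.

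Could qPCR give false reassurance? The known mixtures handle unequal amplification. It does count genomes while the device counts cells, so a line sampled as schizonts would be overrepresented against one sampled as rings. However, both start as synchronized rings and share a genetic background, and a timing difference large enough to hide a fourfold imbalance would hardly produce a steady, near-even trace over seven cycles. Recombination between the lines is no concern, since mating requires the mosquito.

I expect both genotypes to remain comfortably above 20% through cycle four, and seeing that in all three replicates would be enough, even with some drift by cycle seven. The remaining risk of an unusable sample is low, so I would run the experiment as planned and adopt the four-cycle schedule on that result.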